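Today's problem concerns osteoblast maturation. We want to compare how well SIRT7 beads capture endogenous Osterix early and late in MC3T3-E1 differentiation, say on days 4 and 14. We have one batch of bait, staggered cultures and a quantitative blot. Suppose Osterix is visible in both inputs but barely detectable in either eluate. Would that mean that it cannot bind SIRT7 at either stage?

It would not. Poor capture is what untreated MC3T3-E1 cells give you. SIRT7 beads do capture their Osterix when the cells have been exposed to nicotinamide while alive, so build that exposure into your time course.

At each stage, prepare paired dishes. On days 3 and 13, add nicotinamide to one member of the pair and vehicle to the other. Start at 10 millimolar and collect the cells 24 hours later. Don't postpone the inhibitor until lysis, when it can only preserve whatever modifications remain.

Keep an input sample from all four lysates. Offer 500 micrograms of each to 30 micrograms of immobilized SIRT7, and the same amount to tag-only resin. Bind overnight at four degrees without adding NAD⁺, give the beads five washes, and blot the eluates with the inputs.

Now calculate four captured fractions. Each is the SIRT7 signal minus the tag-only signal, over its own input. You need separate inputs because the amount of Osterix may differ with stage or treatment. Compare treated with vehicle within each stage, and only then compare stages. Wherever treatment lifts the fraction, untreated lysate was under-detecting binding.

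Is this sure to work, you ask? You can rely on the basic effect: in this cell line, pretreatment lets the beads capture endogenous Osterix. The particular dose and duration are only a reasonable first try. They are borrowed from conditions that raise Osterix acylation in primary osteoblasts, so check them on a few dishes at both of your stages and adjust. Bear in mind, too, that a day of nicotinamide changes the cells, sharply lowering Osterix activity in reporter assays. Your treated samples tell you what can be captured from treated cells at each stage.

So dose each dish only just ahead of its own harvest, and report the early and late results with both arms shown.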